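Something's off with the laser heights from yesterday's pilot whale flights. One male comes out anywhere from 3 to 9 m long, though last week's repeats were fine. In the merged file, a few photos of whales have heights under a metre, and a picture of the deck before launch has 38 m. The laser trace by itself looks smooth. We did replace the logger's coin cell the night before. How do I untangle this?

Changing the coin cell almost certainly reset the logger's clock, so photos are matched to heights from the wrong moments. The data should be recoverable.

- Copy the raw files, and don't reset either clock yet.
- Compare the logger and camera clocks now, including date and time zone. That gives the offset if the logger has kept running.
- Otherwise, align takeoffs and landings in the laser trace with the photos' barometric heights.
- Shift the times and merge again, checking each flight separately.

Deck photos should now match the start of the trace, and the male's lengths should agree. If a flight won't align, use barometric height plus deck height and flag those lengths as less precise. In future, photograph the logger's time before launching.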